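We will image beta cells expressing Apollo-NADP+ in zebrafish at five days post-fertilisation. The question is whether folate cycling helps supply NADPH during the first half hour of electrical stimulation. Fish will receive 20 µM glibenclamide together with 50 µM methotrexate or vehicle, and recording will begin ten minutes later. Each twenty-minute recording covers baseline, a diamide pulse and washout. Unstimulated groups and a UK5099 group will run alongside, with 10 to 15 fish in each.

Treatment schedule. Adding methotrexate with the stressor can give a false negative when both remain for many hours. Prolonged methotrexate may inhibit NAD kinase and prevent the NADP+ pool from expanding, so an eight-hour stress calls for adding it only in the final hour. Here, exposure totals thirty minutes, and the question concerns that early period. There is no prolonged exposure to avoid, so the drugs will be added together as planned.

Outcomes. We will fit baseline, oxidation and washout separately, leaving the final plateau free. With r as anisotropy, plateau shift is r(20 min) − r(5 min). Half-time is the time from the start of washout to half of each fish's own recovery. Both will be compared between methotrexate and vehicle, with the fish as the unit.

Checks. We will compare absolute baselines and the depth and speed of the diamide drop. UK5099 should slow recovery, and a pilot will check that drugs act within this short exposure. Conclusions will apply only to early stimulation, before longer-term adaptation.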